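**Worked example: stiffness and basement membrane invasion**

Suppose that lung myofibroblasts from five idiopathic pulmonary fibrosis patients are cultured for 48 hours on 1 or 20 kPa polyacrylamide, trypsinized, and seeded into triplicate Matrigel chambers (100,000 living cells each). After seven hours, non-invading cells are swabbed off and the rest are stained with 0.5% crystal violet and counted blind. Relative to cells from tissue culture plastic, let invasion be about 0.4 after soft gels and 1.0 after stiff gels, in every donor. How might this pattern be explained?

A myofibroblast on a 20 kPa gel spends two days pulling against firm resistance. It spreads, builds stress fibers and sustains signaling through RhoA, MRTF and YAP/TAZ, which shapes its stock of integrins, contractile proteins and proteases. On 1 kPa, close to normal lung, it develops less tension and that program subsides. Each cell is then trypsinized, rounds up for some minutes in suspension, and lands on the same soft Matrigel.

The main question is whether the earlier state survives this transfer. Tension and stress fibers are lost within minutes, but proteins accumulated over 48 hours generally turn over across many hours to days. A seven-hour assay falls within that window. Moreover, resetting would draw the groups together, so it cannot readily explain a consistent 2.5-fold difference.

A second possibility is that cells from soft gels simply divide less or die more. Equal numbers of living cells are seeded, and even a 24-hour doubling time against complete arrest would give only about a 1.2-fold difference in seven hours. Death would have to remove roughly 60% of the soft-gel cells during a short stay on an adhesive matrix, which is unlikely. Because cells are counted, differences in size or dye uptake contribute little.

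The pattern is best explained by stiffness conditioning an invasive state that persists for hours after detachment, a short-term mechanical memory. Fibrotic-range stiffness maintains that state, while a soft substrate reduces invasion by about 60%. The match between 20 kPa and much stiffer plastic suggests that the response has plateaued by 20 kPa, and the soft-gel result shows that these patients' cells remain responsive to their mechanical surroundings. Altered laminin-binding integrins, contractility and matrix proteolysis are plausible mediators, which blocking experiments could distinguish.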